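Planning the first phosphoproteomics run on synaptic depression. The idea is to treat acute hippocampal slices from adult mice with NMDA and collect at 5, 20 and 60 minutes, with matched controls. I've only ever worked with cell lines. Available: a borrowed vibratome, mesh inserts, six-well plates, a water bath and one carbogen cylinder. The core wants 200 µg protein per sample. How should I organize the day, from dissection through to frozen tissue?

Treat each mouse as one replicate, split its slices across all six conditions, and aim for five or six mice on separate days. Rehearse once to check yield. Budget roughly 100 µg protein per slice and three slices per sample, pooling two mice per replicate if you fall short.

Beforehand, split the carbogen line so every well gets gentle bubbling, warm the ACSF and label tubes. Get the brain into ice-cold, carbogenated sucrose cutting solution within about a minute, cut at 350 µm and trim away the cortex. Distribute dorsal and ventral slices evenly among inserts, then recover in ACSF at 30 to 32 °C for two hours, because slicing itself disturbs phosphorylation. Including 1.3 mM magnesium and 1 mM ascorbate may help slice health.

Move inserts into 20 µM NMDA for three minutes, straight into 100 µM APV (an NMDA receptor blocker) for five, then into fresh ACSF. Rinsing alone may leave some adult neurons irreversibly depolarized, mixing injury signals into your data. Give controls identical transfers through vehicle and APV. Time collections from NMDA onset, staggering starts so they never coincide. The 5 minute samples come directly out of APV. Allow about six hours overall.

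At collection, remove excess liquid and freeze in liquid nitrogen within seconds, then store at −80 °C. Lyse straight from frozen in the core's denaturing buffer with phosphatase inhibitors.

Before submitting, blot rehearsal samples for loss of GluA1 Ser845 phosphorylation. If it doesn't fall, check slice health, oxygenation and APV carryover into the NMDA well before raising the dose. The chase's benefit in wells is uncertain, so compare it with a plain rinse using a viability stain. Ideally, have someone confirm lasting depression with field recordings too.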